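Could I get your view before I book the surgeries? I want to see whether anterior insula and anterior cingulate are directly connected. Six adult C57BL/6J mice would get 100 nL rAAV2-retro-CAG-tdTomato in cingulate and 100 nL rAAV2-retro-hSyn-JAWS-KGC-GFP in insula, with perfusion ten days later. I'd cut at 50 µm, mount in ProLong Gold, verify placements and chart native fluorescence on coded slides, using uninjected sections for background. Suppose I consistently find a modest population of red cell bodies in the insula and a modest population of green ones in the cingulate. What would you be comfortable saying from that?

Let's ride along with a virus particle injected into the cingulate. We enter an axon terminal, travel back to its cell body and begin making tdTomato. We cannot replicate, and onward spread across synapses is negligible here. A red soma in the insula therefore belongs to a neuron with an axon at the cingulate site, and green somata in the cingulate tell us the reverse.

Would the different promoters and fluorophores mislead us? CAG-driven tdTomato fills cells brightly, whereas membrane-targeted JAWS-GFP can be dimmer, and at ten days both are still accumulating. That could substantially skew the counts, which would matter if we were ranking the directions or calling one absent. But we see both populations above background, and weak expression hides connections without creating them.

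Could the virus reach those cell bodies directly? The sites are millimetres apart, while 100 nL typically spreads roughly several hundred micrometres. Local spill is more plausible, into claustrum beneath the insula or secondary motor cortex above the cingulate. The claustrum matters because it is strongly connected with cingulate, but your placement checks address this, provided we also score somata against that boundary.

With confined injections, I would be comfortable saying that mouse anterior insula and anterior cingulate send direct, reciprocal projections to each other. We should not infer their relative strength, treat modest labelling as proof of sparse connectivity, or claim functional synapses onto particular cells. For the question you are asking, I would book the surgeries.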